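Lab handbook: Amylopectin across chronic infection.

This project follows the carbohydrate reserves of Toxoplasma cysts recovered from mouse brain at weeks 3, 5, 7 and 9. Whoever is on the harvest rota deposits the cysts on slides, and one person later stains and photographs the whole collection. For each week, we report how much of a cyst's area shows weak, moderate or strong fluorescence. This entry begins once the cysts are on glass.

1. **Cover the cysts with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.** This step and the next preserve a strong periodic acid–Schiff (PAS) signal.
2. **Keep the slides submerged in PBS at 4 °C.** Freezer methanol may seem safer for a carbohydrate, but amylopectin, unlike soluble glycogen, resists dissolving. Using methanol at −20 °C as fixative and storage medium shifts pixels into weaker classes, even though the time course keeps its general shape.
3. **Record the handling and keep it uniform.** Intensities from different fixations cannot be combined. The methanol effect is unquantified and unexplained, and alcohol storage after paraformaldehyde remains untested.
4. **Reserve week 3 duplicates for early and late staining.** Safe storage time is unknown, and slide age could pass for biology.
5. **Prepare a specificity control.** Incubate one slide with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer overnight at room temperature, and another in buffer alone. Digestion should abolish most staining.
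6. **Rinse three times in tap water, then oxidize in 0.5% periodic acid for exactly 5 minutes.** This creates the aldehydes that Schiff reagent detects.
7. **Stain in darkness for exactly 10 minutes with Schiff reagent at 1:10 in tap water.** Follow with ten tap water rinses to clear excess reagent. Pilot 1:4, 1:10 and 1:20 first to check dynamic range.
8. **Add fluorescein-conjugated Dolichos lectin.** It marks the wall despite PAS. Antibodies, DNA stains and red mitochondrial dyes need separate slides because PAS interferes with them.
9. **Capture about 30 random cysts per week in red.** Use central sections and one exposure below saturation so that values are comparable.
10. **Calculate pixels per bin divided by total cyst pixels.** This allows for cyst size. Tune the starting 8-bit boundaries of 10, 25 and 50 once, then apply them throughout.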